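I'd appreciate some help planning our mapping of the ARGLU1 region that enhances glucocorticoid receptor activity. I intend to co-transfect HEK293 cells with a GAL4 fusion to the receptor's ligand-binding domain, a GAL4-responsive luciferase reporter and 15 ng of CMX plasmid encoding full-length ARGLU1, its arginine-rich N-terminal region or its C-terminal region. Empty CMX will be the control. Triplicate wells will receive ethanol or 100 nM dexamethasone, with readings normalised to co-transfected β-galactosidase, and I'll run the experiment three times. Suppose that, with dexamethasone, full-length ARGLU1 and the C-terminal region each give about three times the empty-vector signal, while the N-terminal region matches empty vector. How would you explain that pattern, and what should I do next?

I start from what GAL4 mapping was built around: modular transcription factors whose pieces fold, reach the nucleus and work separately. Does ARGLU1 behave that way? Its arginine-rich N-terminus looks suited to RNA binding and its glutamate-rich C-terminus to protein contacts, so the split is sensible. An active C-terminal fragment would itself show that enough functional protein survives truncation.

I have no such assurance for the N-terminal fragment, which could be unstable or sequestered in nuclear speckles or nucleoli. Equal plasmid does not guarantee equal protein. For that to overturn the mapping, though, it would have to explain away the positive result, and it cannot. At most it could hide a second active region, and with the C-terminus already matching full length, I have no missing activity to account for.

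The assay also assumes that the test protein leaves general expression alone, which deserves a thought for a splicing regulator. A false threefold rise would require β-galactosidase to fall to about a third, or luciferase to rise regardless of the receptor. That seems unlikely with 15 ng of plasmid, especially for the fragment lacking the arginine-rich region, and the raw readings and ethanol wells should reveal it.

I would read the pattern as showing that the C-terminal region is sufficient to enhance dexamethasone-driven activity of the receptor's ligand-binding domain, with the N-terminal region dispensable in this assay. Next I would blot identically tagged constructs and check their nuclear localisation before calling the N-terminus inactive. I would then make smaller C-terminal deletions, mutate any LXXLL-like motifs, and test receptor association by co-immunoprecipitation with and without dexamethasone. Finally, I would confirm the mapping with full-length receptor on an endogenous target such as FKBP5, ideally by rescuing ARGLU1-depleted cells.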